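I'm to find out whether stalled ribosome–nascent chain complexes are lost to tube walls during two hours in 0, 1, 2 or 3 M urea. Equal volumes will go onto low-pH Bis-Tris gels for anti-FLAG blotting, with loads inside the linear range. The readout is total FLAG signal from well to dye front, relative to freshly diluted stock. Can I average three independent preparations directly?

Saturation could hide a loss, but these loads are within the linear range.

I am comparing lanes with different chemical histories, and a denaturing gel doesn't always cancel those. Peptidyl-tRNA can run faster after intermediate urea concentrations, for unknown reasons. The shift disappears on RNase A digestion, so it depends on the tRNA and is no sign of cleavage or unfolding. To mislead me, though, it would have to carry signal out of my measuring area, or tempt me to interpret a band's height.

My area is the entire lane, and height never enters the calculation. The band may well dip, and I will count it just the same.

So I'll proceed as usual: subtract background, divide each lane's total by the fresh stock on the same blot, and report the mean and spread of the three preparations at each concentration.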